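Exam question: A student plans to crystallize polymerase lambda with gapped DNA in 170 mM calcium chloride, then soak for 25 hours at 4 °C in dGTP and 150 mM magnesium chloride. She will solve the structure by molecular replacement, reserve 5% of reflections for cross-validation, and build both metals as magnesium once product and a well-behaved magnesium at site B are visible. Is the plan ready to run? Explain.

Model answer: The plan certifies a change at one position using two observations of other things. Such stand-ins work only if they track the quantity of interest. An adjacent position may turn over by its own route, and a lasting product may have been made by an occupant that was seldom there.

Here the unexamined position is catalytic site A. Site B can become entirely magnesium, perhaps because its metal travels with the nucleotide, and incorporation can exceed half, while A remains about 70-80% calcium. Why it remains is unknown. Her criteria could thus both be met by a structure whose catalytic metal she has misnamed.

The soak can proceed, but the modelling must change. She should first build A as calcium and magnesium at 0.7 and 0.3, treating these only as starting values. Their sum should not exceed one, their B-factors should stay near those of the coordinating atoms, and site B and product should be refined independently. She should confirm convergence from different starts, inspect difference and anomalous maps for calcium, and report approximate occupancies.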